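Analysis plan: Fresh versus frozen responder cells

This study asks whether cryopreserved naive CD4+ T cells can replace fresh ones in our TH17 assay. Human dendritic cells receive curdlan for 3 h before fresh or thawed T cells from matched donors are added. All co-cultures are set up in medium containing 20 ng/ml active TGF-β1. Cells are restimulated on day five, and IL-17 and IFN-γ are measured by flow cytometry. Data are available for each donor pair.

We will use an ordinary paired analysis. Brief priming inflates IFN-γ co-production when T cells must wait for dendritic cells to activate TGF-β. Here the medium supplies the active cytokine from the start, so that gap does not occur and no longer priming arm is needed.

For each culture, we will calculate total IL-17+ frequency and the share of IL-17+ cells expressing IFN-γ. We will estimate frozen-minus-fresh differences within donors and accept frozen cells if the confidence intervals lie within prespecified margins. Conclusions will specify 3 h priming with added TGF-β1.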